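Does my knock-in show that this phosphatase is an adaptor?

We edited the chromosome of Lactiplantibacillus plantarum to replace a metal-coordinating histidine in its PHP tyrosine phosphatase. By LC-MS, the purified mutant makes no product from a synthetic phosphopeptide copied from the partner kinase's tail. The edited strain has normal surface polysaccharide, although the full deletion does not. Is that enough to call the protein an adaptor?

Best answer: Not yet. Even a peptide copied from the kinase lacks the folded protein's contacts, which might help a weakened enzyme work. The precedent is slim, but you can test your mutant. Incubate it with autophosphorylated kinase domain for two hours, including wild-type and enzyme-free reactions, then immunoblot for phosphotyrosine and total kinase. If their ratio drops against the enzyme-free sample, your strain may simply retain catalysis. In that case, knock in a catalytic arginine substitution that passes this test. Normal polysaccharide despite hyperphosphorylated kinase in those cells would support an adaptor role.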